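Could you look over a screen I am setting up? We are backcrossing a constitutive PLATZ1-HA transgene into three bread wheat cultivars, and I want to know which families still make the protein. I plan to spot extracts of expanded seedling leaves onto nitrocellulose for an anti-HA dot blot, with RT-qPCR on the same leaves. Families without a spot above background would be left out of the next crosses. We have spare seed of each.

Leaf extracts are the customary choice, but here they are liable to fail your good families. Expanded leaves of PLATZ1-HA wheat give no western band even when transcript is plentiful and protein is being made, and I would not expect dots to do better. Apices with their nodes, and stems starting to lengthen, give bands without treatment.

Sow the spare seed and identify carriers. At the four-leaf stage, dissect apices with the unelongated nodes from one transcript-positive family. Spot equal protein from these and from leaves, with both tissues from the recurrent parent and an HA-positive control. Confirm by western that the signal is the 32 kDa protein, since a dot cannot show size. Then screen all families at that stage in a tissue that gave a specific signal.

For families with RNA but no spot, incubate their leaf protoplasts in 50 µM MG132 or DMSO alone and run westerns at zero, two and four hours. Look for a band emerging with MG132. Keep crossing any family that is positive in either test.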